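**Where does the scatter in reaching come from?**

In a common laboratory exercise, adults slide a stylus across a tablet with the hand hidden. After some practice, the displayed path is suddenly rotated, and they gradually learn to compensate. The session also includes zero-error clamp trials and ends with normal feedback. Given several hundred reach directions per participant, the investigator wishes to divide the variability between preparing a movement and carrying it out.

Most people would first fit a two-rate learner with constant noise and inspect its learning curve. That inspection cannot expose a wrong noise model. The fast process appears to become noisier as its state grows, and omitting this inflates execution variance while missing much of the fast planning variance.

1. **Let the noise scale.** For slow and fast states x, required compensation u and c = [1, 1]ᵀ, specify:

   ```
   y = cᵀx + v;  Var(v) = σ²
   x_next = Fx + bu + gv + w
   Cov(w) = Q = diag(s², s² + κ²x_f²)
   Feedback: F = A − bcᵀ, g = (q−1)b
   Clamp: F = A, g = qb, u = 0
   ```

   Reach direction is y, diagonal A contains retentions, b contains error sensitivities, and q (zero to one) is the fraction of execution noise anticipated.

2. **Maximize each participant's likelihood.** Propagate the predicted mean m and covariance P by Kalman filtering:

   ```
   S = cᵀPc + σ²;  y ~ N(cᵀm, S)
   K = (FPc + gσ²)/S
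   m_next = Fm + bu + K(y − cᵀm)
   P_next = FPFᵀ + Q + σ²ggᵀ − SKKᵀ
   ```

   Take x_f² ≈ m_f² + P_ff, and give missing trials K = 0.

3. **Fit the alternatives.** Fix κ = 0, with execution variance either constant or σ² + λ²(previous error)². Compare AIC, expecting small differences.

4. **Examine the time course.** This discriminates more clearly. Subtract each noise-free model trajectory from the data, and do not substitute filter innovations. Calculate variance and lag-one autocovariance in sliding windows of about 21 trials, average over participants, and overlay identically treated simulations. Either varying source raises early variance. However, a planning fluctuation carries into the next reach and raises autocovariance, whereas an execution slip is countered and lowers it. Error-dependent execution noise also predicts a sharp washout variance peak.

5. **Report and verify.** If scaling prevails, give σ², s², κ, q and trial-averaged fast planning variance. Avoid a single steady-state planning percentage, because the share changes. Refit simulations of all three models to assess precision and bias.

Support is modest and confined to healthy adults learning 45° rotations, so repeat the comparison on each dataset. Fast planning noise may include explicit re-aiming.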